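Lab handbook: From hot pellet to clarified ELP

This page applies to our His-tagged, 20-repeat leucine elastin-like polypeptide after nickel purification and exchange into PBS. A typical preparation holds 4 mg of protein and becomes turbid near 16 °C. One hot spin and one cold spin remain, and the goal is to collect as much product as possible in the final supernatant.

Gentle cold mixing is customary, but this short ELP can remain aggregated well below 16 °C and be discarded with the cold pellet.

1. Heat briefly, spin promptly, and chill immediately, because even room temperature promotes assembly.
2. Add over 10 mL of ice-cold PBS, because recovery suffers above roughly 0.4 mg/mL.
3. Bath sonicate on ice, initially for 30 minutes, to break up aggregates before the cold spin.
4. Check both fractions of a trial spin by gel, because experience varies among labs. Sonicate again with more buffer if product sediments.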